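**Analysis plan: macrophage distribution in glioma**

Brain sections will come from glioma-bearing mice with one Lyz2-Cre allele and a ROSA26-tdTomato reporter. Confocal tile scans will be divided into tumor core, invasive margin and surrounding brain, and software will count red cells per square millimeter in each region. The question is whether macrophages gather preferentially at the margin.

A red cell appears in these images only if Cre has recombined the reporter and enough fluorescent protein survives processing. A map of red cells therefore reflects labeling as well as abundance.

Lyz2-Cre labeling can depend on location. In a mouse mammary model with two Cre copies and one EYFP allele, alveolar macrophages are almost uniformly positive, yet about half of tumor macrophages and monocytes are missed. Tumor neutrophils, on a stabilized β-catenin background, are only about a fifth labeled, trailing those in lung. Findings are not uniform across labs, and our tumor, reporter and Cre dose all differ, so we need our own measurement.

We will stain endpoint sections from about three mice for F4/80 and Iba1, which also detect microglia, and outline cells with the red channel hidden. Cre-negative glioma sections will set regional thresholds, and identically processed lung will provide positive alveolar macrophages. In each region, we will calculate the fraction of stained cells that are red.

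The margin comparison will use antibody-based counts, reported as macrophages and microglia together, with reporter coverage mapped separately.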